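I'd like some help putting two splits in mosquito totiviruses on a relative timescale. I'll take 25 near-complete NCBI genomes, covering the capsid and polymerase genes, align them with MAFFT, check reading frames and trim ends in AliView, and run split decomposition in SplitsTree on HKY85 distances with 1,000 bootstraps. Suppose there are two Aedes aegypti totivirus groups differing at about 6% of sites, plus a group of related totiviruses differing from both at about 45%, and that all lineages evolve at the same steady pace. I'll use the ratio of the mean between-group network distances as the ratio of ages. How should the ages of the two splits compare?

The raw differences give me a ratio of 7.5. Correcting for repeated substitutions with equal rates across sites turns 6% and 45% into roughly 0.063 and 0.69, so I expect the HKY85 network to give about 11, perhaps slightly more.

Could a faster capsid gene distort the groups? I doubt it, because both genes should support the same groups unless they have recombined, and the gap between 6% and 45% is very wide.

Rate variation among sites worries me more, since a steady clock doesn't remove it. In coding sequence, many positions barely change, while synonymous positions will be largely saturated at 45% overall divergence. Plain HKY85 therefore misses many substitutions at the deep split and few at the shallow one, and bootstrapping won't reveal this. With illustrative gamma shapes of 1 and 0.5, I get rough ratios of 17 and 29, so ordinary heterogeneity changes the answer substantially.

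I conclude that the deep split is probably well over 11 times older, plausibly 15 to 30 times or more. I'd treat the network ratio as a lower bound and estimate node ages with a codon model or a codon-partitioned gamma model, expecting saturation to leave the upper limit poorly defined.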